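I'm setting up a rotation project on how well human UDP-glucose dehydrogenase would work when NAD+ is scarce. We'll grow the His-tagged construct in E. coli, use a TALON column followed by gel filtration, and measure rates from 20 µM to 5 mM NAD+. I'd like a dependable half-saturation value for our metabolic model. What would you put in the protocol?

Add a borate wash. Your enzyme will carry UDP-4-keto-xylose, an inhibitor that even gel filtration leaves behind on the protein. It causes a lag, raises the apparent Km for UDP-glucose, and is probably why unwashed enzyme needs very roughly ten to twenty times more NAD+ for half-saturation.

After your normal TALON washes, run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol. Prepare about 20 column volumes to start with, and keep going until the 260 nm peak is through. Then elute and dialyze, and give your model the value from that protein.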